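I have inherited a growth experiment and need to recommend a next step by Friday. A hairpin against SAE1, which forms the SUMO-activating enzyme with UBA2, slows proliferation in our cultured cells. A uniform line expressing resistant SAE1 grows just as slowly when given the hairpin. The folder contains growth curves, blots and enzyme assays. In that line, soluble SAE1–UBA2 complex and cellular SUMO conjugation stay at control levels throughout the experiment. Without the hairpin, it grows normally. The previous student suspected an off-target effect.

Curves like these arise either because the add-back never restores function or because the hairpin harms something else. With an obligate heterodimer, I would normally take the first possibility seriously. A subunit expressed alone can lack enough partner to assemble, and I would then co-express the partner before judging the hairpin.

Here, though, the assembled complex and SUMO conjugation are both at control levels. The added SAE1 has evidently found enough UBA2 and is doing its job, so supplying more UBA2 would address no shortage. Normal growth without the hairpin also argues against toxicity from the construct. The student's reading is sound: the slowing that persists is most likely off-target.

I will recommend retiring this hairpin and ordering two that target separate regions of the transcript. We should confirm depletion, repeat the growth curves beside a non-targeting control, and rescue any defect with resistant SAE1 alone. Losing SAE1 may well impair growth too, but this reagent cannot tell us by how much.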